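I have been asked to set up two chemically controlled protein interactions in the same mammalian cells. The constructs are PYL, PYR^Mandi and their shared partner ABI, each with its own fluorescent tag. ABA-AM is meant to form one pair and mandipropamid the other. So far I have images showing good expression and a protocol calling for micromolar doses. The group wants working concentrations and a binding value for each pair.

Showing that each ligand forms its intended pair won't be enough. PYR^Mandi descends from an ABA receptor and can still respond weakly to micromolar ABA-AM, even while PYL competes for ABI. I don't expect mandipropamid to activate PYL.

So I need all four ligand–receptor combinations at 5 µM, followed by an ABA-AM dilution series. I'll include 200 nM, where unwanted binding should be below about a tenth.

I can read both pairs by raster spectral image correlation spectroscopy, keeping cells whose three cytosolic intensities are within threefold. For each pair, I'll divide the cross-correlation amplitude by each autocorrelation amplitude and take the larger ratio. Then I'll subtract the unlinked-fluorophore value and normalize to tandem fusions, both from that day. A small signal counts if a diffusion fit gives sensible parameters, and gets zero if noise prevents that.

I'll recommend a dose that keeps enough PYL binding with tolerable leak, then check it with receptors anchored to different structures. Support for 200 nM comes from one cell line, so it is only my first guess.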